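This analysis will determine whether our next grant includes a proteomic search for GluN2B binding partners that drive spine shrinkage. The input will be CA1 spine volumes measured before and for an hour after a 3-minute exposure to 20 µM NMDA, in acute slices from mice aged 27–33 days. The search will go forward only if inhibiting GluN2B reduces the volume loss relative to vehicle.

The deciding data will come from slices kept in 2 µM conantokin-G, a competitive GluN2B antagonist, from 40 minutes before recording until imaging is complete. We will compare their loss from baseline with that of vehicle controls, expecting a few percent against approximately 15%.

A negative result with Ro 25-6981 will not count against the project. Although shrinkage in this tissue depends on GluN2B, it persists when that inhibitor halves receptor current, so we would cancel a sound search. If conantokin-G removes most of the loss, the proteomics goes into the grant.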